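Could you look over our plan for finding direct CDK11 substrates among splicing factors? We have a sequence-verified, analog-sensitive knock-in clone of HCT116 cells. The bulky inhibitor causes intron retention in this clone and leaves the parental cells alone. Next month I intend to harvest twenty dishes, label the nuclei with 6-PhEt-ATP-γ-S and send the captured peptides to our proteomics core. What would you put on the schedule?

Each site you recover requires a kinase complex to have thiophosphorylated a vacant residue often enough for detection. Your splicing result proves inhibition works, but the same clone could label too weakly to reveal even SF3B1.

1. Before harvesting, express tagged analog-sensitive CDK11 in that clone. This matters most and may give severalfold more sites, though the benefit is not established for CDK11.
2. Verify higher expression by immunoblot and cyclin L binding by immunoprecipitation.
3. Label duplicate preparations, each containing about 1 mg of nuclear protein, with 100 µM analog for two hours at 30°C. Run parental nuclei with analog and overexpressing nuclei with ATP as negatives.
4. Treat aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester, looking for a clear gain over the original clone. Should that clone already label strongly and return known substrates, use it instead.
5. Accept sites shared by both replicates and absent from both negatives, and look for SF3B1.
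6. Because excess enzyme can reach inappropriate targets, compare hits with inhibitor phosphoproteomics in the original clone and confirm your favorites with purified kinase.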